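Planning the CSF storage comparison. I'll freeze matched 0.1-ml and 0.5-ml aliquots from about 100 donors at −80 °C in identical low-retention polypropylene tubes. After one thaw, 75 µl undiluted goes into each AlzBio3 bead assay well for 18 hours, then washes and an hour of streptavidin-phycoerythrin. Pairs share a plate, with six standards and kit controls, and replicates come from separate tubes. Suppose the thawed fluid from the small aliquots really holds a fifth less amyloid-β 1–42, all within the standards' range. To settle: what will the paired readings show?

Let's follow the peptide from tube to detector, asking whether anything treats the two members of a pair differently. Amyloid-β 1–42 sticks even to low-retention polypropylene, and the small aliquot has more wall per microlitre, but that loss is already in our assumed fifth. Whatever is on the wall stays behind when we pipette, so assay detergent cannot recover it. We then take 75 µl from each tube, and tips, wells and beads meet equal volumes. Their losses should be roughly proportional and largely cancel in the ratio. Separate tubes for replicates also spare us a second thaw or unequal repeated sampling.

Could the bead assay itself create or erase a difference? In undiluted CSF, proteins can mask some peptide, and 18 hours with antibodies and buffer allows binding and aggregation to shift. That can make absolute concentrations disagree with those from other methods. To erase our difference, though, recovery would have to be 25% higher from the small aliquot, despite the same donor matrix, plate and incubation. Alternatively, a bound reservoir would have to hold accessible peptide almost constant as the total falls. Some compression is possible, but we have little reason to expect anything that strong. The washes remove the CSF before streptavidin-phycoerythrin arrives, and the label sees equivalent beads in both wells.

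Finally, the response is curved, so a fifth less peptide need not give a fifth less fluorescence. The six standards handle that conversion, and we are within their range, although pairs near either end will be noisier.

We should therefore see lower amyloid-β 1–42 in the 0.1-ml aliquots, with a typical small-to-large concentration ratio near 0.8. A few pairs may reverse through assay scatter, but across about 100 donors the deficit should be clear, and it will reflect a real difference in the sampled fluid.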